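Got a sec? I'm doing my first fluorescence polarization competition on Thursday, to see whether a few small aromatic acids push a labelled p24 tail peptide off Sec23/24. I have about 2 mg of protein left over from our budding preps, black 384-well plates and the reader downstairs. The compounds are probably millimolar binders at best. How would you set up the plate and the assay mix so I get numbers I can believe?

I'd use an acetate-free buffer, titrate the protein first, then compete at a concentration near its Kd. Tail peptides often bind weakly, so protein will be limiting: 2 mg is about 10 nmol, or roughly 100 wells of 20 µL at 5 µM.

1. Use 20 mM HEPES pH 7.2, 110 mM KCl, 2 mM MgCl2, 1 mM DTT and 0.01% Tween-20, raising HEPES to 50 mM if your protein tolerates it. Budding preps are usually stored in acetate, which can occupy the Sec24 B site, where arginines grip the tail's carboxylate. Its affinity is uncertain, but it could shrink your window and mask weak competitors, so desalt the thawed protein into this buffer. Spin it hard to remove aggregates.
2. Keep the peptide at 10 to 20 nM, with the dye on its N terminus so the tail's C terminus stays free. Check that its intensity is at least ten times the buffer's.
3. Before Thursday, run a twofold protein series from about 20 µM. Choose a concentration giving around half the maximal shift, ideally at least 50 mP above free peptide.
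4. Make compound stocks as sodium salts and check their pH in assay buffer, since acidification dims fluorescein and can mimic competition.
5. Mix 10 µL of double-strength protein and peptide with 10 µL of compound, running eight twofold dilutions from 50 mM final in duplicate. Low-binding, low-volume plates work best.
6. Include buffer blanks, free peptide, bound peptide and unlabelled peptide as a positive competitor. Add a matching NaCl series for salt effects, and each compound series with peptide alone, which costs no protein.
7. Spin the plate, incubate for 30 minutes in the dark, and read, then reread at 60 minutes to confirm equilibrium.

Believable competition falls towards the free peptide value, beats NaCl and leaves total intensity steady. Rising polarization suggests aggregation. Report IC50s, or lower limits where curves don't finish.

If the titration shows you need over 10 µM protein, drop to 10 µL in low-volume wells and screen three doses first. If there's no useful window, use a pulldown on immobilized peptide, where avidity helps.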